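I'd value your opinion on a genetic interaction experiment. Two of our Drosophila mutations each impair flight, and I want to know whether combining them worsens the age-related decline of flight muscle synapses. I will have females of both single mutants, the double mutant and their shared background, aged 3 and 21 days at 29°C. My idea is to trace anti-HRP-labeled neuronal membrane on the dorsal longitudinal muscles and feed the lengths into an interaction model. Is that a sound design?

First find out which readout detects decline, by co-staining all four genotypes for the presynaptic protein Synapsin. With age, females of several flight-impaired mutant lines lose synaptic markers from a growing fraction of their boutons (terminal swellings), yet nerve length on these muscles is maintained or increased. Should your mutants do the same, a model of length could miss the interaction or even suggest protection.

Pilot at least four flies per genotype and age. Incubate with anti-HRP and anti-Synapsin (3C11, 1:25) for 48 hours at 4°C, then image anterior fiber D at constant settings. Have a blinded scorer trace length and identify boutons from anti-HRP only. Calculate 100 × Synapsin-positive boutons / all boutons for each fly, and compare each genotype's age change with the background's. Measure flight as well, because it need not track the markers.

Length is usable in a genotype where both readouts fall beyond controls. If any genotype loses Synapsin beyond controls without shortening, add postsynaptic dPak and fit your interaction model to marker fractions for all four.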